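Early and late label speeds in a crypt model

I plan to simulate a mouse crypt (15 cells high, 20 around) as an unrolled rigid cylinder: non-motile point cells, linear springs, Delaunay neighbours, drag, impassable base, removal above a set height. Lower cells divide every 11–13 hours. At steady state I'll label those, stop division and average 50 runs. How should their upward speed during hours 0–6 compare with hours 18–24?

Your cells move only because springs push them, and with drag but no inertia, speed follows the current net force. At steady state, division keeps the lower crypt compressed. Stopping division leaves that compression in place, so the labelled cells initially keep rising as the tissue expands and sheds cells from the top.

The main question is whether relaxation could be slow enough to make the two windows look alike. For a column with a fixed base and free top, the slowest relaxation time is roughly 4N²/π² multiplied by drag over spring stiffness, where N is the number of rows. With 15 rows and an illustrative stiffness-to-drag ratio of 15 per hour, that gives about six hours. Two-dimensional packing and neighbour exchanges will alter this, but similar speeds would require a relaxation time of several days, meaning much softer springs and a severely crowded crypt.

Removal could also bias the average, because the highest, fastest labelled cells leave first. That would exaggerate the slowdown, but could not plausibly reverse it. You can check by comparing the same surviving cells in both windows.

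Expect clear upward movement during hours 0–6, beginning near the steady-state speed and declining, followed by much slower movement during hours 18–24. With the illustrative parameters, the late speed would be roughly a twentieth of the early speed, although the exact ratio depends on your stiffness and drag. The early movement reflects release of stored compression and needs no active migration.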